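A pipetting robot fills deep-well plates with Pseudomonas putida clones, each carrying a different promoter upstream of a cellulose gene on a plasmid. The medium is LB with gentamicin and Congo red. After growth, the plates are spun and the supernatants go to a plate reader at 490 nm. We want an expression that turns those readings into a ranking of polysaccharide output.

Added dye ends up dissolved, bound or precipitated. Spinning removes the last two, so missing dye equals bound plus precipitated dye. Gentamicin can precipitate Congo red, and cells may alter how much, so a matched blank cannot reliably cancel that term.

Eliminate it instead. Select during the overnights, resuspend in antibiotic-free LB, and omit gentamicin from every assay well, including controls. Then the fraction bound is 1 − (S − B)/C, using sample (S), dye-free culture (B) and cell-free dye (C) absorbances.

The precipitation evidence is qualitative, so compare spun cell-free wells with and without gentamicin separately.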